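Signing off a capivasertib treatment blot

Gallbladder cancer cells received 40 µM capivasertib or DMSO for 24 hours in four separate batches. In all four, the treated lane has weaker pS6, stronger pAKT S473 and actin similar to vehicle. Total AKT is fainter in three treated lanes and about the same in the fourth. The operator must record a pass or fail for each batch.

Likely explanation: All four patterns fit successful inhibition. Sustained capivasertib at this dose can reduce total AKT, and the inactive, drug-bound kinase usually gains phosphorylation. Passing only the batch with steady AKT would discard three that may be perfectly good.

Action:

1. Assess loading from actin or a total protein stain.
2. Normalize each band to that control and divide by its normalized DMSO value. Keep pAKT and total AKT separate, since halving AKT alone doubles their ratio.
3. Probe pPRAS40 or pGSK3β, because pS6 reports on AKT only indirectly.
4. Pass evenly loaded batches whose downstream phosphorylation falls beyond your preset limit. A drop in total AKT is permitted but is not needed.

If no limit exists, derive one from about three independent pilots and the scatter among vehicle replicates, and record which way pAKT moves. Do this before collecting phenotype data.

When to repeat: Fading of actin together with everything else suggests underloading, degradation or dying cells. Check protein concentration and viability before rerunning.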